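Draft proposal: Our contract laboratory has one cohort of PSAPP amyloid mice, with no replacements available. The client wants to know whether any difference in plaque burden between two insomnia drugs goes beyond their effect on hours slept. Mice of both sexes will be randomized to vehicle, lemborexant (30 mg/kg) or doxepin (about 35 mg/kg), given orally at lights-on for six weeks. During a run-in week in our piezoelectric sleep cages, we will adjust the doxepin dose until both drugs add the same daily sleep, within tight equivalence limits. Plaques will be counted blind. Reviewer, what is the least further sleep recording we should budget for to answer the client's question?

Our two drug groups will be matched during one week, but their plaques will reflect the following six. We therefore need to ask whether equal sleep at the start means equal sleep overall. Doxepin sedates largely through histamine blockade, to which tolerance can develop, while orexin antagonism need not follow the same course. Drug accumulation and advancing amyloid pathology could also shift the responses. A final recording alone would show divergence without telling us when it began or how many hours it cost.

Then we should ask what was matched in the first place. Piezoelectric cages infer sleep from stillness and regular breathing. That works well in untreated mice, but this much doxepin could leave an animal quiet while awake. We would then have tuned the dose to equalise the scoring, with real sleep still unequal. Vehicle controls could not reveal this, and neither could tighter limits or more weeks on the same sensors. Only EEG with EMG tests it directly.

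We should keep electrodes out of the plaque cohort, since surgery risks losses and cortical inflammation. Whether a drug fools the sensor can reasonably be tested in ordinary mice of the same background, recorded by both methods at once.

The other differences worry us less. Vehicle dosing covers handling, randomisation covers sex and starting burden, and blind counting covers the reader. Differences in sleep stages would be a legitimate effect beyond hours slept, so they need no matching.

We should budget 48 hours of piezo recording weekly in all three arms, plus simultaneous EEG/EMG and piezo recording in about eight background-strain mice, each receiving vehicle and both final doses with washouts. We then interpret plaques against cumulative sleep, corrected for any scoring bias. Drift and misclassification are both unproven risks, but I am fairly sure the run-in alone cannot support the client's claim.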